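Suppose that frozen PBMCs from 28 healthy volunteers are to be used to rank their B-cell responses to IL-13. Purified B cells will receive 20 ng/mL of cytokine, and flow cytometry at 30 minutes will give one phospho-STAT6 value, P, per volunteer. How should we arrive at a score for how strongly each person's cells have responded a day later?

Start from the order of events. The receptor activates STAT6, transcription follows, and CD23 accumulates on the surface. Write the later response as R = k × P, where k is the output per unit of early signal. Ordering by P is assured of matching R only if k varies too little to reorder people.

Yet k can vary. In engineered B cells, more of a naturally occurring truncated IL-13Rα1 gives less CD23 at similar P. An occasional donor also shows high P without CD23 induction, although that evidence is slim and the isoform is just one candidate explanation. We must therefore measure R.

After one day, the treated culture's CD23-positive percentage, T, reflects both IL-13 and time in culture. An untreated culture of equal age gives U, the percentage expected from time alone. Hence R = T − U, counted in live CD19-positive cells. Fresh cells cannot supply U, because their CD23 differs widely and soon declines without stimulation.

Plot R against P for all 28 volunteers, and repeat any mismatches. Keep P if the two agree, and score by R if mismatches persist in viable cells.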